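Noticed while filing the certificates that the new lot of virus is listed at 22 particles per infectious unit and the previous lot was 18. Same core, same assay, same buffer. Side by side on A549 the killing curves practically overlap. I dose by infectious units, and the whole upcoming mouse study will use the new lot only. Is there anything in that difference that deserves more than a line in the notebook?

No, a line in the notebook is enough. Ratios of 18 and 22 are both typical of a good adenovirus prep, and the gap is well within the variability of an infectious titer assay. At the same infectious dose you'll give about 22% more particles, but your killing curves overlap and every treated mouse will get the same lot.

Record the lot number, both titers and the A549 comparison, and go ahead with the study. When you write it up, give the dose in both infectious units and particles so that others can compare it with theirs.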